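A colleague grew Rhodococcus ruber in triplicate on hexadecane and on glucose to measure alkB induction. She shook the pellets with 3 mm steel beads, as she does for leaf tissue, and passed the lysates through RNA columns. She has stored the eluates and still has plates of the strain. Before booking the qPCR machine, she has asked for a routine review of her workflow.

Run those eluates on a gel first. Steel beads recover RNA erratically from Rhodococcus, and most preparations that do contain RNA are degraded, probably by shearing. Uneven damage could then masquerade as a change in alkB expression. Reject samples that smear or whose 23S band is no brighter than the 16S band. Beating harder or adding guanidinium is unlikely to help.

For the repeat, replace the beads with concentrated lysozyme, which works reliably despite the waxy envelope. Take roughly 10 mg of drained cells, mix with 100 µL of enzyme at 40 mg/mL, and incubate for 60 minutes at 37 °C without detergent. Keep both the dose and the time, because a quick, dilute digestion can fail. The soft clumps that form on hexadecane need no preliminary wash.

Continue with the kit's lysis buffer and silica columns, since finishing with TRIzol generally fails to give intact RNA. Include DNase treatment and controls lacking reverse transcriptase. Strong induction should remain visible, but drift during incubation is uncharacterized, so verify any small effect using cells stabilized at collection.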